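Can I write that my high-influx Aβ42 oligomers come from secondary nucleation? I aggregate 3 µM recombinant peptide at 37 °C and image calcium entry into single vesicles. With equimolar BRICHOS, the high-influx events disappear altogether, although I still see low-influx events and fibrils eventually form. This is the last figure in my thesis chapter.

So far, you can only say that their activity was abolished. Blocking fibril surfaces leaves primary nucleation running, so complete loss suggests that BRICHOS may be neutralising oligomers. Your vanished population could be primary, and the surviving one secondary.

Track each separately against fibril mass, repeat with about 2% seeds, and try an unrelated secondary-nucleation inhibitor. If the high-influx events rise before fibrils, become scarce with seeds and survive the other inhibitor, they are mainly primary. Also add BRICHOS to preformed aggregates to see whether it silences them after formation.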